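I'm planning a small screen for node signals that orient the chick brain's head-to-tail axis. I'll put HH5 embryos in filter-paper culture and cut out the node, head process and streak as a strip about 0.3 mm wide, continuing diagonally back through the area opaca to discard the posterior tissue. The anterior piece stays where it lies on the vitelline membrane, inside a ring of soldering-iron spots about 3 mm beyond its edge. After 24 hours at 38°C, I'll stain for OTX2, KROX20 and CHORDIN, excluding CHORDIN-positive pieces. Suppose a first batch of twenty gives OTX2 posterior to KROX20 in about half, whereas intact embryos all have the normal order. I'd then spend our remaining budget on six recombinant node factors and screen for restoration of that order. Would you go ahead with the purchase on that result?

Before buying anything, we need to know that reversed staining means cells changed their identity. Could leftover or regenerated organizer explain it? Excluding CHORDIN-positive pieces deals reasonably with that, although an endpoint stain can miss transient expression. Could it be general culture damage? That would more readily give weak or missing domains than two domains in reverse order, and ten of twenty is too many to dismiss as the odd bad embryo.

Now let's consider how we know which end is posterior. In an intact embryo, position is a fair guide to where cells came from, because the sheet is continuous, tension is balanced around it, and the midline provides a landmark. We have removed the midline and the posterior attachment, leaving two flaps beside a slit. The remaining area opaca edge can still crawl on the vitelline membrane and pull on them. The soldered ring may eventually stop it, but it leaves about 3 mm of travel, which is more than the length of the prospective brain. Leaving the piece where it lies therefore doesn't fix its orientation for 24 hours.

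So the flaps could swing outward and forward, or fold, carrying prospective hindbrain ahead of prospective forebrain. Every cell could keep its expected identity and we would still score a reversal. That deserves weight because regional patterning is already under way at HH5, and losing a signal more readily explains a missing region than an inverted axis. Our intact controls can't separate these explanations, since they retain both the node and normal mechanics. Nor could the screen, because a factor that altered spreading or healing might look like a rescue.

We haven't shown that movement is responsible, but I am confident this result would not justify the purchase. I would hold the money and repeat the operation with different dyes marking prospective forebrain and hindbrain, photographing them through culture and before staining. We should buy only if originally anterior cells express KROX20 while originally posterior cells express OTX2.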